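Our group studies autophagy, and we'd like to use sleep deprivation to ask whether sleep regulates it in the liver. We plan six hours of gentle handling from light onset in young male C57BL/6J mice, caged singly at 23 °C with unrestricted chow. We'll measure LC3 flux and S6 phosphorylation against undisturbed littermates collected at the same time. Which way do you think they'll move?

You're borrowing a whole-animal treatment to probe a pathway governed by nutrients. Such treatments seldom change just one thing, and if they disturb eating or energy use, the pathway can respond even when the intended variable has no influence on it.

Mice kept awake this way can eat their usual amount and still end up about 5% lighter. In that case I'd suspect more flux and less S6 phosphorylation, as in fasting. They can also more than double their intake, which could give the reverse. You could therefore reach opposite conclusions about sleep through nutrition alone. Results aren't consistent across laboratories, for unknown reasons, so check yours before predicting.

Record intake in both groups, accounting for dropped chow. Weigh every mouse at harvest time on two preceding days, and compare its post-treatment weight with that average. If handled mice overeat, match their intake to the controls' or remove food from both, and remember that they might be in deficit even so. If they get lighter, pair-feeding alone can't separate the causes. Add littermates left to sleep without chow for the same six hours, verifying their sleep and adjusting the fast to match the loss. Harvest without refeeding. The matching has yet to be validated, but a change that distinguishes handled mice from both fed and fasted sleepers is your best candidate for regulation by sleep.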